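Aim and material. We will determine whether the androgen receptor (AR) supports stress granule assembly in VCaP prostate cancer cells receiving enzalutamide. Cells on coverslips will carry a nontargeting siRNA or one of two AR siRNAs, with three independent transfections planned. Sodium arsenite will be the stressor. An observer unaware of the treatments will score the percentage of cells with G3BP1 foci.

AR knockdown merely delays granule formation, and the delay is undetectable above about 100 µM arsenite. Our primary contrast will therefore be knockdown versus control after 24 hours of sensitization with 10 µM enzalutamide, followed by approximately 20 µM arsenite for 30 and 60 minutes. Since these settings may not transfer between lines, a pilot in nontargeting cells will identify the lowest dose giving clear granules in combination, with neither agent active alone. We will also score 75 minutes, when convergence is expected, and interpret an early deficit that closes as slower assembly.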